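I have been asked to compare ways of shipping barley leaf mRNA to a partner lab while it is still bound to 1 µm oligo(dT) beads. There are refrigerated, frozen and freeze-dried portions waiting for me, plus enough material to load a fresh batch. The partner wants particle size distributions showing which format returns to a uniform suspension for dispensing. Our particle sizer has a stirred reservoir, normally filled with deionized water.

I need a trustworthy single-bead reference first, and fresh beads in water will not necessarily provide one. My instinct says that less salt means more repulsion. Yet RNA-loaded beads can build up to roughly 3 µm in water at under 1 g/L, and roughly 6 µm at a few grams per liter, within minutes and under vigorous stirring. In high-salt buffer containing SDS, they hold at about 1.1 µm. I could end up blaming shipping for clusters made during sample preparation.

My plan is as follows.

1. I will use Tris with 0.5 M LiCl and 1% SDS for the samples and reservoir, with freshly loaded, sonicated beads as the reference.
2. I will size each stored portion before treatment. All may be clumped, with dried material possibly reaching tens of micrometers.
3. I will find the probe's power per volume by heating water with it: P/V = ρ·cp·ΔT/Δt, or density times specific heat capacity times the rate of temperature rise.
4. I will redisperse for one minute at about 50 kW/m³ in 0.4 L. For freeze-dried beads, I will try ten seconds at about 1,350 kW/m³ in 15 mL.
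5. Starting with the most concentrated suspension, I will measure right away and every five minutes while stirring, and examine drops under the microscope.
6. I will repeat that time course in the partner's dispensing buffer, since a dilute one might behave like water.
7. I will test binding capacity and RNA integrity. Capacity should tolerate the gentler sonication, but I cannot assume it survives drying or the stronger setting, or that the RNA stays intact under either.

My expected sizes rest on one bead type with a purified RNA of about 900 bases. Mixed barley transcripts could differ, so the microscope must confirm my reference.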